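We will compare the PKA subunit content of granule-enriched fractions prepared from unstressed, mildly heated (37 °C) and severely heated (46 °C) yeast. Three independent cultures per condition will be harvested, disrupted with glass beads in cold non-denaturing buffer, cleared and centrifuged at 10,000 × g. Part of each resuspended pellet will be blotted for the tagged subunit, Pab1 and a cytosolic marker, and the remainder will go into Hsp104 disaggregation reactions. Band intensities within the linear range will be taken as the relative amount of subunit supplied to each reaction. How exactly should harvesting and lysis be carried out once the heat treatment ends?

What can change once heating stops? Assemblies formed at 37 °C may disperse within minutes, while those formed at 46 °C persist much longer. A slow harvest could therefore erase the mild response. Can handling also create granules? Yes. Packed or washed yeast soon run short of glucose, and starvation relocates PKA subunits and Pab1. That could raise the unstressed signal. Quick collection without washing limits both.

Would cycloheximide help? It traps mRNA on polysomes and can alter granules, so I would omit it.

What about breakage? Bead beating warms the sample, but short bursts with cooling control that. Unequal breakage changes yield, which loading by lysate protein largely corrects. Could clearing remove granules? A hard spin would take the largest, especially after 46 °C, so it should be gentle. The cytosolic marker will reveal trapped cytosol or intact cells.

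Does the blot represent what enters the reaction? It samples the same pellet, after all these losses. So it should, provided the suspension is evenly mixed and the blot sample fully dissolved. I am confident of that, though less sure that fragile 37 °C assemblies will survive any native lysis.

I would use ordinary cold lysis, with a rapid harvest and gentle clearing. Filter each culture at its treatment temperature, without washing, and freeze the cells in liquid nitrogen within about a minute. Treat the unstressed cells identically. Add ice-cold, near-neutral buffer with physiological salt and protease inhibitors directly to the frozen cells. Beat with chilled beads for about six 20-second bursts, with a minute on ice between them. Clear at about 800 × g for two minutes at 4 °C. Match total protein, then spin at 10,000 × g for ten minutes. Resuspend in equal volumes, mix and split immediately. Heat the blot portion in SDS sample buffer and use the rest promptly with Hsp104.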